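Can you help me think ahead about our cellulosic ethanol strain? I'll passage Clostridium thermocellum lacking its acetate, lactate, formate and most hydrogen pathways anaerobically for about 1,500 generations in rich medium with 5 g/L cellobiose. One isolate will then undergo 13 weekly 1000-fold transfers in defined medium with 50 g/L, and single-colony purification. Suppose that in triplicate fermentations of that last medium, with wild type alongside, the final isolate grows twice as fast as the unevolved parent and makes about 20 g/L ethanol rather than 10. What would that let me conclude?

Let's first ask what separates the final isolate from its parent besides evolution. They share the engineered deletions and are fermenting the same medium side by side, so medium effects and assay calibration should largely cancel. The isolate is accustomed to that medium, but inherited adaptation is what we set out to obtain. Inoculum condition could alter the lag, although it would hardly double both exponential growth rate and final titre. Carried-over ethanol is also far too small, since even a 5% inoculum would bring at most about 1 g/L.

Next we can check the carbon balance. Fifty grams of cellobiose can give about 27 g of ethanol, so 20 g/L is roughly 75% of the theoretical maximum on sugar supplied, against 37% for the parent. That is feasible, and defined medium offers no substantial hidden carbon source. The parent may simply stall with sugar remaining, so we need residual sugars to distinguish fuller consumption from better yield per gram consumed. Either would be a real improvement.

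Could we have lost cellulose digestion along the way? We have roughly 1,630 generations without selection for the cellulosome, so a costly, unused system could decay. That is possible rather than inevitable, and it would take a substantial defect to make hydrolysis limiting. More importantly, it cannot create a false improvement in a comparison run entirely on cellobiose. It matters only when we extend the claim to the intended feedstock, which calls for a fermentation on crystalline cellulose.

We could therefore conclude that the evolution produced an isolate with a heritable, roughly twofold improvement in growth rate and ethanol titre over its engineered parent in defined medium with 50 g/L cellobiose. The wild type shows how much of the growth deficit has been recovered. The responsible mutations, the contribution of each selection stage and performance on cellulose remain separate questions.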